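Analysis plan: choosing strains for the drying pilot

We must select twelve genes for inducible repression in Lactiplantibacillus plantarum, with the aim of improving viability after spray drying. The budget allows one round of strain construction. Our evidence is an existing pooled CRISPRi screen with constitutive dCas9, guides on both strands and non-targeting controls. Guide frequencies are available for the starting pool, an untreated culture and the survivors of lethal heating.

The shortlist will include essential genes scored separately from guides pairing with the template strand. Strong coding-strand guides against ribosomal genes drop out before heating, so relying on them would exclude promising targets. Template-strand guides persist as partial loss-of-function alleles.

We will plot their log2(heated/untreated) values by functional class against non-targeting controls, expecting translation genes to shift toward tolerance. Because that expectation rests on antibiotics in one species, we will allocate construction slots only if the shift appears. Those strains will receive mild repression, and absolute colony counts must confirm protection during drying.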